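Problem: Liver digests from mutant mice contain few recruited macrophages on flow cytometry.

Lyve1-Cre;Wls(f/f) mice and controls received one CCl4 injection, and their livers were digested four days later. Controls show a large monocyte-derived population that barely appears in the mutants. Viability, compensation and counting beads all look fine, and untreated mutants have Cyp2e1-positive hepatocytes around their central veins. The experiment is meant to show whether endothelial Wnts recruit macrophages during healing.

Likely cause: There may have been nothing to heal. Prior endothelial Wls loss can prevent detectable injury from one CCl4 dose, despite residual Cyp2e1.

Check: Compare day 2 ALT/AST and necrosis with identically dosed controls. Do this for every genotype, since the evidence for protection is limited and other zonation mutants sustain reduced or unchanged damage.

Fix: Switch to Cdh5-CreERT2;Wls(f/f). Inject CCl4 first, then give tamoxifen on three consecutive days, treating Cre-only controls alike. Interpret macrophage counts as repair data only after confirming similar initial injury.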